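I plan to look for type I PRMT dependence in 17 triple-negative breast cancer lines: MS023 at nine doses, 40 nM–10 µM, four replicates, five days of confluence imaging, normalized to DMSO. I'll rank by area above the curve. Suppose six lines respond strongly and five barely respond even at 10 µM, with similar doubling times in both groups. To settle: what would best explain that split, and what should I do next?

My first thought is that confluence measures covered area. Arrested cells that flatten could look resistant, as could cultures that fill the well early. Either would have to conceal most of a strong response in five lines, and should be evident in the images and time courses. Similar doubling times also remove the main way that equally dependent lines could appear different, namely completing different numbers of divisions.

Could the resistant lines simply exclude the drug? MS023 generally reduces cellular arginine methylation at tens to hundreds of nanomolar, so efflux would need to lower exposure roughly a hundredfold to defeat 10 µM. That is possible in an occasional line but unlikely across five, and modest efflux would just shift their curves. Conversely, if the sensitive lines responded only at the top dose, I would suspect off-target toxicity, but a high area above the curve usually requires effects across several doses.

I therefore read the split as a real difference in dependence on type I PRMT activity, most likely PRMT1, with resistant lines tolerating its inhibition. The screen does not identify why. Next I would blot for asymmetric dimethylarginine across doses in both groups, expecting it to fall in both, and confirm the split with cell counts, PRMT1 knockdown and a second inhibitor such as GSK3368715. I would then compare baseline expression and genotype across all 17 lines, treating MTAP loss, splicing vulnerability and pre-existing interferon signalling as candidates to test.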